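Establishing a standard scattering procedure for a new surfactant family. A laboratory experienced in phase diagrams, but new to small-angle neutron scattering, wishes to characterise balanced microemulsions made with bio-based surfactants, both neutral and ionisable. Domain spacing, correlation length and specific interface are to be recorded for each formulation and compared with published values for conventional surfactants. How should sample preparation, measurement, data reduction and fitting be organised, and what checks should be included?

Use one fixed protocol, validated on a published system such as C10E4/D2O/octane. Locate each balanced state in D2O, since it shifts phase boundaries, and prepare samples by weight at equal oil and water volumes, about two percentage points of surfactant above the fish tail. Record surfactant purity and, for ionisable members, pD and salt.

Measure in sealed 1 mm quartz cells, controlled to 0.1 °C, over roughly 0.005 to 0.5 Å⁻¹. Collect transmissions, empty cell and blocked beam, and reduce to absolute units. Confirm that samples are single-phase before and after. These samples scatter strongly, so check multiple scattering with a thinner cell, and lower the contrast if the shape changes.

Fit the peak with the Teubner-Strey model, including resolution, for spacing d and correlation length. Fit the tail separately with Porod's law, a diffuse-interface roughness t and an independently constrained flat background for specific interface S/V. SasView is suitable.

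Bulky sugar headgroups can inflate S/V and lower t despite a good fit, probably by adding their own scattering, so label both as apparent for such surfactants. Require a plateau in q⁴exp(q²t²)(I − background), and withhold both if a shoulder persists, as it can with salt-free, charged di-rhamnolipid. Contrast variation helps distinguish film structure from micelles.

Check the invariant against composition, the area per molecule for plausibility, and that d times S/V is about 3 to 3.5 at equal volume fractions. Much higher values suggest an inflated area. Take uncertainties from duplicate preparations and varied fit windows.

Compare with the literature at matched interfacial surfactant fraction, relying mainly on spacing and correlation length, and checking whether authors quote the full repeat distance or the domain size, which is half of it.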